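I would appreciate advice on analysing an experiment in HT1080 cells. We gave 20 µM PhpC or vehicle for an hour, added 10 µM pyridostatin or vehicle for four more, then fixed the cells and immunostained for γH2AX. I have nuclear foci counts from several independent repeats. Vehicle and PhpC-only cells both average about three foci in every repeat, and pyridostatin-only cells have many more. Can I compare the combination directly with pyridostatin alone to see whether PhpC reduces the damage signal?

Yes, the direct comparison answers your question. It becomes misleading when PhpC shifts the baseline, as can happen in pre-extracted, fixed cells stained with azMultiTASQ, where PhpC alone may add enough foci to hide a reduced ligand response. You are counting γH2AX, and your PhpC-only cells match vehicle in every repeat. Both pyridostatin groups therefore start from the same level, and correcting for separate baselines would give essentially the same answer.

1. Confirm that nuclei were segmented and foci detected with the same settings across each repeat. Look at the most damaged nuclei to make sure that individual foci can still be distinguished.
2. Calculate the mean foci per nucleus for each condition in each repeat. The repeats are your replicates, since cells on one coverslip share their handling.
3. Within each repeat, divide the mean for the combination (PL) by the mean for pyridostatin alone (L).
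4. Test log(PL/L) against zero across repeats. This is equivalent to a paired t-test on the logged means.
5. Convert the average log ratio and its confidence interval back to a ratio. An interval entirely below one supports a reduction, while a wide interval spanning one leaves the question open.
6. Plot all four conditions with each repeat visible, so that readers can see the pyridostatin response and the matching controls.

Your dosing order is suitable, because PhpC binds weakly and appears to work best when added first. Your pyridostatin concentration is also reasonable for this marker. Any protection is likely to be partial, so the combination need not return to three foci per nucleus for the effect to be real.

If the ratio is below one, report that PhpC reduced pyridostatin-induced γH2AX foci. Evidence on how PhpC acts in cells is still limited, and γH2AX reports damage signalling, so describe the result as consistent with a dependence on G-quadruplex folding.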